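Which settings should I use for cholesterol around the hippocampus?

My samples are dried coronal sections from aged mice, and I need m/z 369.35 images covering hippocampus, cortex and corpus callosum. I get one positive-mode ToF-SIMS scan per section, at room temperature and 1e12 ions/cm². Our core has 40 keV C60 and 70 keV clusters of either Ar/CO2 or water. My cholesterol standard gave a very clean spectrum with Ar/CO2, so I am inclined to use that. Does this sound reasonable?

Counts at a fixed dose reflect ejection and ionisation as well as molecular survival, so a clean spectrum can come with a faint image. On sections like yours, 40 keV C60 fragments more than Ar/CO2 yet delivers more m/z 369.

Because you need grey matter, begin with water. Ar/CO2 can nearly miss cholesterol there, and C60 does too in some labs. Choose the cluster size by dividing beam energy by the product of target energy per mass and constituent mass: 70,000 eV / (0.20 eV/u × 18 u) is roughly 20,000.

Evidence across instruments is limited, so try water and C60 at identical doses on a leftover section. For each, average counts / (dose × area) over about five fresh cortical areas and five callosal ones. Either could be brighter, but cholesterol should show everywhere. Recheck blank grey matter with water, and compare the callosum-to-cortex ratio with independent concentrations before interpreting it.

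Water seems safer for relative abundance and is the best choice in negative mode. Do not extend C60's advantage to depth profiling.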